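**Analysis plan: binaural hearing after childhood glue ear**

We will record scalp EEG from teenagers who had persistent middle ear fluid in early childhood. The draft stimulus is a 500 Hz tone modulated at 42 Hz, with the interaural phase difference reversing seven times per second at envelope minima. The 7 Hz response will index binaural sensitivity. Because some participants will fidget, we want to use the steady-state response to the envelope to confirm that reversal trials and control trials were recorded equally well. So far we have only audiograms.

**Stimulus.** The most important decision is to raise the modulation rate to 84 Hz. The response to reversals is not sinusoidal, so it contains multiples of 7 Hz, and the sixth coincides with 42 Hz. No epoch length can separate it from the envelope response. Although an isolated phase change can briefly suppress that response, regular reversals may modestly enlarge the measured peak. Equally good recordings could then fail our quality check. The twelfth harmonic still coincides with 84 Hz, but it should be too weak to matter much.

**Controls.** We will interleave trials with equally large phase jumps that are identical in both ears, so that each ear experiences the same disruption in both conditions.

**Spectra.** We will cut 4 s epochs containing 28 reversals, reject artifacts, and average the complex spectra before taking magnitudes.

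**Checking for overlap.** We will plot every multiple of 7 Hz in both conditions, paying particular attention to 77 and 91 Hz. Peaks there during reversals would suggest that the 84 Hz bin also contains reversal-related energy.

We will compare these peaks with the difference between conditions at 84 Hz, since a peak that looks trivial beside the whole response may be as large as that difference. We will not subtract magnitudes. An envelope response A and a harmonic H at relative phase φ give sqrt(A² + H² + 2AH cos φ), so the shift is about H cos φ for small H.

**Decision.** If the neighboring peaks rise above noise and resemble the difference in size, envelope encoding will be measured from control trials alone. Quality will then be judged from nonharmonic noise bins and rejection rates.

**Limits.** The supporting evidence is narrow and comes mostly from older adults, and the harmonic's role in the increase has not been tested directly. We will therefore inspect our first participants' spectra before recruiting further.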